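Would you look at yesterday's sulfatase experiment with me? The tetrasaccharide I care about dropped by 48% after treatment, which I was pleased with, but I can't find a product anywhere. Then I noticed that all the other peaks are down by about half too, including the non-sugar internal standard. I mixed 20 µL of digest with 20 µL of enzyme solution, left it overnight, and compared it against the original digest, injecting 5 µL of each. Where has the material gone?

It hasn't gone anywhere: you diluted it twofold. Mixing 20 µL of digest with 20 µL of enzyme halves every concentration, so the same 5 µL injection contains half as much, including the internal standard. Your tetrasaccharide is at 52% where dilution alone predicts 50%, so there was no detectable reaction, which is why there is no product. Dividing each peak area by the internal standard's in yesterday's runs should confirm that.

Next time, compare against 20 µL of digest plus 20 µL of enzyme buffer, incubated alongside. Also run a known substrate for the sulfatase, both alone and spiked into the digest, which separates three possibilities:

1. If it reacts in both, your tetrasaccharide is probably not a substrate. Most of these sulfatases act only on a particular terminal residue, so the sulfate could be absent or simply inaccessible. Check whether another enzyme must act first, and try more sulfatase before drawing a structural conclusion.
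2. If it reacts only alone, the digest is inhibitory. Desalt it, since phosphate and sulfate inhibit many sulfatases.
3. If it reacts in neither, check the pH and any metal requirement, then try fresh enzyme.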